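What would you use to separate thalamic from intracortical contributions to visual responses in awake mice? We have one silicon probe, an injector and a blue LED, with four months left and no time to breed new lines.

I'd silence V1 optogenetically by driving its inhibitory neurons, and record the remaining visually evoked current sink in layer 4. That gives you interleaved trials in wild-type mice. Cortical spikes vanish during silencing, so your readout is current source density (CSD), which estimates population input. Thalamic fractions for individual cells would need whole-cell recording.

Inject AAV-mDlx-ChR2 at three or four sites about 500 µm apart, using roughly 150 nL each at depths of 300 and 600 µm. Allow three to four weeks for expression, and habituate the mice meanwhile. Pilot two or three animals, leaving time for a main cohort of six to eight. If adult VGAT-ChR2 mice are available to buy, they give more uniform coverage without the wait.

Insert the probe perpendicular to the layers and illuminate all of V1, starting around 2 to 5 mW/mm². Use the lowest power that suppresses excitatory firing by over 90%, checking deep layers especially. Turn the light on 100 ms before a brief flash or grating on half the trials, keep it under a second, and ramp it off to limit rebound. Collect at least 100 trials per condition, matched for running and pupil size.

Subtract light-only trials, because ChR2 and inhibitory currents generate their own fields. Shield the eyes, and include an opsin-free mouse to check for light artifacts. The residual sink approximates thalamic input, and the difference from control approximates the cortical contribution. Trust the first few tens of milliseconds of the response most, and treat percentages as estimates, since silencing changes driving force, removes feedback to LGN and can reduce release through presynaptic GABA-B receptors. A few sessions with the probe in LGN will measure the feedback effect.

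If expression is poor by week six, switch to muscimol plus a GABA-B antagonist such as SCH50911 to protect thalamic release. It silences deep layers well, but allows only one before-and-after comparison per session. Muscimol can also sharply reduce firing in the thalamic axons themselves, so the residual sink may underestimate their input. This doesn't happen in every preparation, so check LGN firing and whether the earliest part of the sink shrinks.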